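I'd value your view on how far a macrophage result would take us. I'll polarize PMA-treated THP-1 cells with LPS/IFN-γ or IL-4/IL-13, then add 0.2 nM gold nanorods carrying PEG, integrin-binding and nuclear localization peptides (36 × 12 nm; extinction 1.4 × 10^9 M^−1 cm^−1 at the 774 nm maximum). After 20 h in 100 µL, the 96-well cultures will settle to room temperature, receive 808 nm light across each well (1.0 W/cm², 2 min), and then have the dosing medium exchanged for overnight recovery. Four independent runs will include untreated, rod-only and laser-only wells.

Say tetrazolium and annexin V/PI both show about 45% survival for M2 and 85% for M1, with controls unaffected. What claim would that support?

Since free rods are still present during irradiation, let's check whether we simply cook the well. Extinction times concentration gives 0.28 per cm, and 100 µL over 0.32 cm² is about 0.3 cm deep. Peak absorbance is therefore about 0.09, so at 808 nm we absorb roughly 15% of the 38 J delivered. That warms the medium by roughly 14°C with no heat loss at all. Starting from room temperature, we reach the upper thirties at most, whereas killing in two minutes needs the upper forties or beyond. Bulk heating falls short, leaving local damage from cell-associated rods as the likely cause.

Could polarization distort the readout? M1 and M2 cells reduce tetrazolium differently, but normalizing each to its own controls handles that, and annexin V/PI agrees independently.

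We can therefore claim that these rods plus 808 nm light preferentially kill M2-like over M1-like THP-1 macrophages under these conditions, with about 55% versus 15% loss, and that both rods and light are required. Greater M2 uptake is plausible, but we would need gold per cell to separate it from greater sensitivity. Peptide-dependent targeting and selectivity in primary or tumour-associated macrophages would be further claims to test.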